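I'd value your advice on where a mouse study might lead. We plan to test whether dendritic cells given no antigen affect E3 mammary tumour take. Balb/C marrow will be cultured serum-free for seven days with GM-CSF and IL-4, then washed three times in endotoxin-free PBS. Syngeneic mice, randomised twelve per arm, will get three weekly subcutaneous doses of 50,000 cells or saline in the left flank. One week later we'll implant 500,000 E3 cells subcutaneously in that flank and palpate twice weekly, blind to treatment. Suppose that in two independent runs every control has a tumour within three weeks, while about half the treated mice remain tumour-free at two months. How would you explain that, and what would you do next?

Treating unpulsed dendritic cells as antigen-free assumes that they share no foreign material with the tumour inoculum. Conventional cultures break that assumption by presenting calf serum proteins also carried by serum-grown tumour cells. These cultures are serum-free, which removes that route provided the medium has no bovine protein supplement. Three washes should also leave too little cytokine to matter.

The shared flank could allow residual inflammation, or surviving dendritic cells that capture E3 antigen, to hinder engraftment. However, 50,000 washed syngeneic cells are a small stimulus, and most die or leave within days. After a week, the remnants would have to eliminate 500,000 tumour cells in half the mice, which is unlikely to be the main explanation. A lasting change in host immune cells is more plausible, although this design cannot show whether it extends beyond the draining node.

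The result would therefore indicate real protection by dendritic cells without deliberate antigen loading. The likeliest explanation is that repeated doses activate host innate immunity, particularly natural killer cells, reducing early tumour survival and helping the tumour's own antigens prime T cells. It would not by itself show tumour-specific immunity before challenge.

The next experiment should deplete natural killer, CD8 or CD4 cells around implantation and include an opposite-flank challenge to establish whether protection is systemic. An irrelevant syngeneic cell preparation in the same medium would test whether dendritic cells are specifically required. Rechallenging tumour-free mice with E3 and an unrelated Balb/C tumour would then reveal whether specific memory had developed.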